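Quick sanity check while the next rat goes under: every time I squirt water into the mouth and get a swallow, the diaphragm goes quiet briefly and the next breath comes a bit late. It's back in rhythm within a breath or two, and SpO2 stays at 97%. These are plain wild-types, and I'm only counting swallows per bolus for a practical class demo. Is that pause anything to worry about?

No, that's normal swallow apnea. The brainstem briefly inhibits inspiration during each swallow to keep water out of the airway, and resets the breathing rhythm, so the next breath comes a little late. Recovery within a breath or two with SpO2 at 97% is just what you'd expect.

Carry on counting as you are, letting breathing settle between boluses. You'd only need to stop, clear the mouth and check anesthetic depth if breathing failed to resume promptly, sounded wet, or came with a sustained fall in saturation.

It's worth showing the class the diaphragm trace, since the pause demonstrates airway protection nicely and gives them a cross-check on their swallow counts.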